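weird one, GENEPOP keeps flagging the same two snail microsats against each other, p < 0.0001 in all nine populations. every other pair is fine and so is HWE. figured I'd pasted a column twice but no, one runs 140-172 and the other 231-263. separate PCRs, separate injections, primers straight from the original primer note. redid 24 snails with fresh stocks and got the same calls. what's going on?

Your two primer pairs are almost certainly amplifying the same microsatellite. Both ranges span exactly 32 bp and are offset by 91 bp at each end, which is what you'd get from primers sitting at different distances from one repeat. This can slip into a primer note when two clones or reads from one locus are given different names, and it would leave HWE intact and repeat perfectly with fresh stocks.

The quickest test is in your spreadsheet. For each snail, plot the shorter allele at one marker against the shorter at the other, and likewise the longer. A duplicate gives a straight line with an offset of about 91, so a 140/152 snail should be 231/243, give or take a base for sizing. Homozygotes should match too.

To confirm it, pull both sequences from GenBank if the note gives accessions, align them in both orientations, and locate all four primers. Look for shared flanking sequence, since the repeats alone could match by chance. Without accessions, Sanger sequence both products from two or three homozygotes.

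If the alleles are associated but there's no constant offset and the flanks differ, the next best explanation is two separate, tightly linked loci. Population mixing or selfing would affect other pairs and HWE too.

Either way, drop one from analyses that assume independent loci, keeping whichever has cleaner peaks and fewer blanks. Rerun anything that used both, particularly STRUCTURE, assignment or relatedness, because that signal was counted twice. Before discarding the spare column, count the mismatches: if it is one locus, you have a free estimate of genotyping error, and snails that are heterozygous with only one primer pair reveal null alleles or dropout. Mention a confirmed duplication in your methods and let the note's authors know.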